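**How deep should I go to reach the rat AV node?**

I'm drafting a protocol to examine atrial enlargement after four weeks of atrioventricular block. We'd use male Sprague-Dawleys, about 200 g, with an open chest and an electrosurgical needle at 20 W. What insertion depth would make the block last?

**Best answer:** Lasting block in these rats needs no insertion at all. At your wattage, an embedded needle often sticks and the rat bleeds out. Set a smoothly polished, blunt 0.8 mm tip on the surface between the aortic root and its neighboring fat pad, keeping off the aorta, and coagulate for 5 seconds. Most will still be blocked a month later. Some labs do fine with needles while others don't, so run a small approved pilot. Scale up when bleeding deaths are rare and block holds for four weeks.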